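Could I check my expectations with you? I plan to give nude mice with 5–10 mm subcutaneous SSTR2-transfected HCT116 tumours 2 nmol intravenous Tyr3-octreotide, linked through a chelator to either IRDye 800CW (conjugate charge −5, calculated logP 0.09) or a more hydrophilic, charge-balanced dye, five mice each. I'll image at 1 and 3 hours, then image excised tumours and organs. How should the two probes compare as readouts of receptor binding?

My first thought is that both probes carry the same peptide, so both should light up the tumours and report SSTR2 about equally well.

But the dye is a large part of each molecule. IRDye 800CW combines a broad hydrophobic core with unbalanced negative charge, which favours protein association and tissue retention despite the modest logP. Could that be enough to matter? At 1–3 hours, I think so. Retained probe has had little time to clear, and leaky tumours accumulate protein-bound material without any receptor. The charge-balanced version should wash out faster through the kidneys. Imaging excised tissue removes the overlying skin signal, but leaves nonspecific probe inside the tumour.

So I wouldn't treat them as equivalent. Both should bind SSTR2, and the 800CW tumours may be as bright or brighter, but I expect the charge-balanced probe to give lower background and a more faithful receptor readout, especially at 3 hours. Add receptor-negative HCT116 tumours or an excess-octreotide blocking group for each probe to measure how much signal is specific.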